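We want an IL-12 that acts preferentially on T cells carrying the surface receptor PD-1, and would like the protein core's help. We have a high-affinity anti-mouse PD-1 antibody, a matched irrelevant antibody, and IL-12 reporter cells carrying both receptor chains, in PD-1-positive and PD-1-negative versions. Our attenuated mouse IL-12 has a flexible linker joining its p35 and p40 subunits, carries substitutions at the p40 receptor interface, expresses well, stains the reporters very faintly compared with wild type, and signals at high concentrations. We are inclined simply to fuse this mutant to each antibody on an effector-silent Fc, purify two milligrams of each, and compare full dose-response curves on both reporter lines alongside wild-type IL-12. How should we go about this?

Faint staining with signaling at high concentrations is the behavior wanted from a targeted cytokine. The p40 subunit binds IL-12Rβ1, so weakening that contact lets the protein wash off during staining, while the remaining activity shows that it can still assemble a working receptor. Good expression also argues against gross misfolding.

The mutant could nevertheless be too weak for the antibody to rescue. One molecule held within about 20 nm of its anchor occupies a hemisphere corresponding to a local concentration of roughly 100 µM. Even a hundredfold penalty for orientation leaves about 1 µM available to a nearby receptor. Since PD-1 and the receptor chains diffuse in the membrane, an ordinary flexible attachment has a good chance of restoring signaling.

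Production could yield free cytokine or mispaired subunits. Joining p35 to p40 favors pairing within the chain and limits inhibitory p40 homodimers. Any cytokine clipped from the antibody remains attenuated, so a small amount would contribute little at the low doses where targeting matters. Nonspecific activity from the fusion format would appear with the irrelevant antibody and on the negative line, and the silent Fc minimizes capture through Fc receptors.

Quantity is not a constraint either. Two milligrams of a 200 to 270 kDa fusion is about 7 to 10 nanomoles. A threefold dilution series starting at 1 µM in 100 µL wells consumes about 0.15 nanomoles, leaving ample material for replicates on both lines. Wild-type IL-12 will reveal any difference in the lines' intrinsic sensitivity, so that will not be mistaken for targeting.

Proceed with the two fusions in the same format, purify them, and run the full curves as proposed. A shift toward lower concentrations confined to the anti-PD-1 fusion on PD-1-positive cells is reasonably likely. Its size cannot be predicted confidently, and the planned comparison is the direct way to measure it.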